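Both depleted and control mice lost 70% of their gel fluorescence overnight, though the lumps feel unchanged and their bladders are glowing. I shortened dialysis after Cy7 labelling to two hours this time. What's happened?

Most likely the short dialysis left free Cy7 in the gel. Unbound dye diffuses out within hours and, particularly if sulfonated, leaves through the kidneys. That fits the glowing bladders, unchanged lumps and equal loss in both groups, so the gels are probably still there.

To confirm it, spin some leftover labelled polymer through a centrifugal filter with a cutoff well below its molecular weight, or run it down a PD-10 column. Strong fluorescence in the filtrate, or a second, slower band, points to free dye. If you only have formed gel, soak it in PBS at 37 °C and image it across several buffer changes, ideally beside an older batch.

Free dye should give an early burst followed by a plateau. Continued loss would suggest the less likely possibilities, an unstable dye linkage or uncrosslinked polymer leaching out, in which case check the coupling chemistry and gelation.

For the next batch, dialyse for two to three days, cold and dark, against at least 100 volumes, changing the bath two or three times daily. Include salt in the early changes, and stop when the dialysate reads at background after several hours of contact. Non-sulfonated Cy7 tends to cling, so use some ethanol in the early washes if your polymer tolerates it. When time is short, two desalting passes are a better shortcut. Aim for less than 5% free dye before injecting.

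Keep imaging this cohort with the same settings. If the signal settles well above background by 48 to 72 hours, use that as each mouse's new baseline, keep the bladder outside your region of interest, and report the change. You will lose the first few days, but can still compare later degradation, backed up by explant dry weights or histology. If too little signal remains, rely on those endpoints, and repurify any leftover polymer before using it.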